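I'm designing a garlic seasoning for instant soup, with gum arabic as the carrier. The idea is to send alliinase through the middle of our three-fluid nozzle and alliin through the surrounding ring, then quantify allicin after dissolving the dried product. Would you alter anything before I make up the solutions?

I would swap the lines. When the carrier is maltodextrin and flows are matched, your layout sacrifices upwards of a fifth of the allicin obtained the other way round. Extra alliinase won't bring it back, since the powder has too little usable alliin.

Gum arabic may behave differently, so test your first lot an hour after dissolving it, against a ceiling of 0.46 mg allicin per mg alliin. Begin with alliin in the middle and alliinase in the ring, each at 2.5 mL/min, at a 1:10 enzyme-to-alliin mass ratio.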